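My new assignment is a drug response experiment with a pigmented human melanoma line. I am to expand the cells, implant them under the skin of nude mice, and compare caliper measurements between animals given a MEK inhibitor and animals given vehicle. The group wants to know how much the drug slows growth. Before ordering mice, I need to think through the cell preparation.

Each growth curve comes from a dish of cells, so it can reflect culture history as well as treatment. Mouse B16F10 cells pellet black when dense, and in at least one stock, black cells give smaller day 12 intradermal tumors in C57BL/6 mice than pale cells. For my human line, that is only a reason to check. I will note pellet color at low density, since this line may always be dark, and then go by confluence if it is. My decision is to harvest below 80% and, should a normally pale culture blacken, try a new vial even if viability is good.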